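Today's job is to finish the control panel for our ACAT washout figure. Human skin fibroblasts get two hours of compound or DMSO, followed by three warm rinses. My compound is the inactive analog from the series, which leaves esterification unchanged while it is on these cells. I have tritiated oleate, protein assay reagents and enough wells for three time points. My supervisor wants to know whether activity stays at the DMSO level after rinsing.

Most people would start by pulsing the live cells with oleate and comparing ester counts with DMSO. Is there any reason I shouldn't?

There would be if ACAT had been blocked. Unused cholesterol would have collected near the enzyme, and removing the drug would release a burst that exaggerated recovery. I would then need lysates in mixed micelles with surplus cholesterol to measure the enzyme separately from its supply.

But these cells go on esterifying normally throughout exposure to the analog. With no block, there is no backlog to release, so the ordinary pulse answers the question.

I will rinse both groups the same way and give triplicate wells equal, short pulses of albumin-bound oleate at 15, 60 and 120 minutes, within the linear labeling period. Then I will extract the lipids, separate them by TLC and count cholesteryl ester. After subtracting the blank and dividing by protein, I will report each value as a percentage of its matching DMSO group, with the spread. Values near 100% can be read as unchanged activity.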